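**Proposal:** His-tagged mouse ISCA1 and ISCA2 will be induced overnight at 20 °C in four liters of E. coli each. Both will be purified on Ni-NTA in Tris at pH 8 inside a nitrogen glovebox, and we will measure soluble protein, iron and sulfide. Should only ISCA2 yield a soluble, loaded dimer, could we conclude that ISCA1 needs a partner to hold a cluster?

**Review:** The inference assumes that one protective environment is harmless to both proteins. Identical handling can suit one relative and ruin another, and a loss during preparation then passes for a biological difference.

Here that environment is the glovebox. ISCA2 purifies well there, but His-tagged ISCA1 can precipitate, although in air it can remain soluble with a nearly full, transferable [2Fe–2S] cluster. You could end up invoking a partner that it doesn't need. The precipitation is unexplained, the observation concerns one construct, and other laboratories' results are mixed, so test yours.

Anaerobic purification is not automatically the safer choice. Please divide one ISCA1 pellet between the glovebox and a cold purification in air, using identical buffers. Compare UV-visible spectra first, since oxygen can change a cluster's type or binding site without unloading the protein. If they agree, use whichever route recovers more soluble, loaded material. If they disagree, default to the anaerobic sample. If only air gives protein, verify the cluster type by whole-cell Mössbauer spectroscopy of induced and uninduced ⁵⁷Fe-labeled cultures.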